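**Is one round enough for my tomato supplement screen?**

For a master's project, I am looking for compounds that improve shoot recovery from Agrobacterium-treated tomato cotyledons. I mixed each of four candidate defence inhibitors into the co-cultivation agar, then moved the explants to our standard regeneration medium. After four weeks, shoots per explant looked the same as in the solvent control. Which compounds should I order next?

Before ordering anything, try your four at other stages. You have only shown that they fail during co-cultivation at those doses.

Your design would miss tenoxicam in Chinese cabbage. There, 50 µM in the germination medium lifts shoot recovery after infection by something like 40%, yet it offers nothing during co-cultivation or shoot induction. Possibly the defences must already be low when the bacteria land.

Give each compound during germination only, co-cultivation only or shoot induction only, with matched solvent controls. Aim for three replicates of 50 explants and divide total shoots by explants. Tenoxicam is a reasonable addition, but its timing is thinly documented and its effect varies among species, so tomato may not respond.

Include uninfected cotyledons to see how much regeneration the infection itself costs. Check the base medium too, since infection can raise the auxin requirement. With cytokinin constant, compare your usual auxin level with several higher ones on inoculated tissue. Finally, confirm that any winner also increases transgenic shoots.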